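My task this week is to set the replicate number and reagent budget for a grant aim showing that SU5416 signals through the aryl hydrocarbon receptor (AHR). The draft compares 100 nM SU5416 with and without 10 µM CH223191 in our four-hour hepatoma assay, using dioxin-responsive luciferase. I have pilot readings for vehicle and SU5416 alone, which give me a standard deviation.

Everything hinges on the difference I assume. The hundredfold excess suggests near-total blockade, but SU5416 mostly evades this antagonist despite depending on AHR. I will guess that 80 to 100% remains.

For 80% power at 5% significance, I need about 16 × (SD / difference)² independent replicates per group. Halving the difference quadruples that number.

Reports from other labs vary, so I will check by piloting antagonist titrations against SU5416 and 1 nM TCDD. The main budget should go to comparing AHR-deficient and receptor-restored cells, which tests the aim directly.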